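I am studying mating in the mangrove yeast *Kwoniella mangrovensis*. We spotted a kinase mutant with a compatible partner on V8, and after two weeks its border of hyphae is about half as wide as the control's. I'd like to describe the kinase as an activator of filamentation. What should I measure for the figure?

Measure when filaments first appear and how many form among scattered cells. In related *Cryptococcus*, losing a repressor can bring filaments by about 8 hours but a narrower border later, mimicking loss of an activator.

Spread diluted, count-matched crosses over thin V8 films on slides. Start watching before the control filaments, then repeatedly count filaments per cell away from the edges. An earlier start with higher counts indicates a repressor, while the reverse supports your activator.

Findings vary between labs even in *Cryptococcus*, so calibrate timing in your yeast and test whether overexpression does the opposite.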